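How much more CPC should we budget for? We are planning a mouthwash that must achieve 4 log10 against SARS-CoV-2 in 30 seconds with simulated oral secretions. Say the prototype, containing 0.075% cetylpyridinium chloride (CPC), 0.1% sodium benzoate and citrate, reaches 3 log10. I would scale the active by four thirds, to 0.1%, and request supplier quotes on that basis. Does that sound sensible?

Hold the quotes, because you probably have enough CPC already. Without excipients, 0.07% delivers over 5 log10 in that test. Benzoate cuts its activity, and rinses with your benzoate and citrate combination can stay near 3 log10 even at 0.1% CPC. Your calculation treats the prototype's score as the active's strength, and also assumes that log kill rises in proportion to dose.

Set the dose from a direct comparison. Test 0.075% CPC alone, then with 0.1% sodium benzoate, then separately with your citrate and any other suspect ingredient. Hold pH, soil load and exposure constant, and include the prototype. The first solution tells you whether the dose is sufficient, and the others show where activity is lost.

Replacing benzoate is the first reformulation to try. It may not account for all of the missing activity, so the 4 log10 claim must come from testing the revised mouthwash. Budget provisionally for 0.075% CPC, and put the extra money toward that comparison and an alternative preservative.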